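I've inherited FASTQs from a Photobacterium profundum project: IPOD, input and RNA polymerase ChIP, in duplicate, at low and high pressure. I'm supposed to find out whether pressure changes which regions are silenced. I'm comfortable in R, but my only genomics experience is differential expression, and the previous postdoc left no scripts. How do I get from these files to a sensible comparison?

Aim to call silenced domains at each pressure, then compare occupancy over one shared set of regions. IPOD measures total protein occupancy, so subtracting the polymerase contribution reveals candidate silent regions, called EPODs.

I'd use the Freddolino lab's IPOD-HR pipeline, which handles alignment, normalization, ChIP subtraction and domain calling. Run its example data first. Confirm your sample labels and strain, include both chromosomes and any plasmid in the reference, and find out whether cells received rifampicin and were fixed before decompression, since both affect interpretation.

Call negative domains too, by rerunning the caller on scores multiplied by -1. In the related Vibrio cholerae, silent, AT-rich DNA probably bound by H-NS is often depleted in the extraction, so check which sign your AT-rich islands show. Keep troughs that exist before ChIP subtraction, with low polymerase and good input coverage.

Check quality with FastQC, then view the tracks in IGV. Replicates should resemble each other more than the other pressure. Use each condition's own input, because growth rate changes the copy number gradient.

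In R, merge both conditions' domains with GenomicRanges, keeping the two signs separate, average the corrected score per region per replicate, and compare with limma. With duplicates, prioritize large, consistent changes. A domain called at only one pressure may simply have straddled the cutoff.

If installation stalls, align with Bowtie2, count windows with csaw, and test the assay by pressure interaction in edgeR, separately for IPOD and ChIP against input. Your best candidates move further from zero in IPOD signal, in either direction, while losing polymerase, ideally with lower expression by RNA-seq or RT-qPCR.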